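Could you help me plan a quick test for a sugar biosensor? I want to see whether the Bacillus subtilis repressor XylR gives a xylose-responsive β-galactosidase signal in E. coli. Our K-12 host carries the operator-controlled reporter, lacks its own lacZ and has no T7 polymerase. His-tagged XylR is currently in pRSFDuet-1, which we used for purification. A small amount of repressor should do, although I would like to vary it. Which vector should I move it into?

Try your present vector before spending a week moving the gene. Even without T7 polymerase, a high-copy T7lac plasmid can make modest amounts of protein that increase with IPTG.

Transform the host, grow it with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and harvest at OD600 0.6. Pick doses from an anti-His blot normalized to total protein, then test xylose, including empty vector at each dose. Evidence across proteins is thin, so reclone if the band is missing or unresponsive, or if you need a true off state.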